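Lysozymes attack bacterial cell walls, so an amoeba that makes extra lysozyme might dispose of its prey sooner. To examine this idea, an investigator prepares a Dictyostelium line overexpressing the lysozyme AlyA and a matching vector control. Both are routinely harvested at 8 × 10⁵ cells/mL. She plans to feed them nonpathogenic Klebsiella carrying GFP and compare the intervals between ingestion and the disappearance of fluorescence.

An acceleration is easiest to see against a slow reference. Amoebae from such dilute cultures extinguish Klebsiella in five minutes or less, leaving extra lysozyme little to shorten. The investigator should therefore raise both lines to an equal, higher density, within 2–5 × 10⁶ cells/mL, where the control half-life can exceed a quarter of an hour. Because this response may vary among strains, she sets the value beforehand using vector cells alone, selecting the least crowded culture that gives a 15–20 minute half-life with movement and ingestion intact. Her conclusion then applies to that density.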